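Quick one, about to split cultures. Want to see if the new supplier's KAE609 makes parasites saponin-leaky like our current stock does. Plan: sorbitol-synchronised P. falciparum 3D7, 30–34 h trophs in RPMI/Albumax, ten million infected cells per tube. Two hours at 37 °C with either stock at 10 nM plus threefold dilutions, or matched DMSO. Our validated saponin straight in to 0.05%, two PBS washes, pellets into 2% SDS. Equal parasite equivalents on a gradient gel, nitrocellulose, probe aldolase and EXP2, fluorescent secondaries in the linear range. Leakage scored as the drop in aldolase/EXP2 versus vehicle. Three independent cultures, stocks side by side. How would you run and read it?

From the trophozoite's side, trouble starts within minutes of KAE609 blocking PfATP4. Sodium rises, the cell swells, and its normally cholesterol-poor plasma membrane becomes vulnerable to saponin. When detergent arrives, the red cell and vacuole membranes open in every tube, but affected parasites also lose soluble aldolase. Membrane-associated EXP2 should stay with the pellet.

Could that vulnerable state disappear before we test it? The effect can reverse after drug removal, so washing or waiting in drug-free medium beforehand would matter. Here, though, saponin goes straight in with the drug still present. The PBS washes come after permeabilisation, when any recovery cannot bring escaped aldolase back. Albumax could bind some drug or detergent, but the saponin is validated, the medium is matched, and the current stock shows whether the assay worked that day.

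We might also worry about parasites bursting or changing their protein content. Two hours at these doses leaves limited time for either to dominate, and synchronisation keeps the starting ratio comparable. Normalising to EXP2 largely corrects for uneven pellet recovery. Finally, 10 nM might saturate the response and hide a weaker batch, but the threefold dilutions should take us through the range where a difference would show.

I am fairly confident that none of these risks needs a change, so go ahead as planned. We read each stock's aldolase/EXP2 curve against its own culture's vehicle. Overlapping, dose-dependent drops support comparable activity in this assay, while a consistent shift towards higher concentrations suggests the new stock is less potent. If the current stock produces no drop, that run cannot judge the new supplier.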